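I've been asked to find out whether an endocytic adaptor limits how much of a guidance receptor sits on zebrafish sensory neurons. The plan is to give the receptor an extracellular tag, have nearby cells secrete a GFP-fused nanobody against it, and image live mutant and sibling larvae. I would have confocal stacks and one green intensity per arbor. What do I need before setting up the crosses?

First I need to know where the green is. Nanobody will be available continuously, so signal could mark receptor that left the surface long ago. In C. elegans PVD neurons, this kind of reporter for DMA-1 gets dimmer without the clathrin adaptor AP-2, against the expectation that blocked uptake brightens it. Probably internalized receptor provides most of the light, though lower expression, delivery or nanobody supply could also explain it. That isn't established in fish, so I'll check for it here.

I'll tag the endogenous receptor, add red to its cytoplasmic tail, and mark late endosomes in a third color. Mutants, siblings and larvae lacking the extracellular tag get identical settings. Then I'll sum punctate and diffuse green separately, remembering that green outside marked endosomes may still be internal.

I also need red intensity, cell-body retention and nanobody secretion. If those match, selective loss of endosomal green supports reduced uptake.

But my assignment concerns receptor on the surface now. For that I'll use extracellular pHluorin and measure what a brief pulse of membrane-impermeant acid quenches in exposed neurons.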